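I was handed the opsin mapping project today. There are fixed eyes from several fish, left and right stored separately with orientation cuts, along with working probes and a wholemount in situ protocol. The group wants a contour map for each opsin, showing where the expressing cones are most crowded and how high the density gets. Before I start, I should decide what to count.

Each fluorescent dot will be a cone that has stayed attached through permeabilization, heat and repeated washes. Any cone that comes off leaves no dot, so my maps could run low and peak in the wrong place despite clean staining. Extra counting sites or a shrinkage adjustment would not bring it back.

So I need to spare one eye per fish from hybridization. The probed eye will tell me which cone type carries each opsin, once I have matched fluorescence to brightfield in intact areas of every region. Wherever an opsin fills a recognizable type, the spared eye will supply the numbers.

I will tally singles and double-cone pairs at about 200 systematic random fractionator sites, divide by frame area, and apply Gaussian smoothing at the grid spacing. One positive member per pair means I count each pair once.

Detachment is only the likely explanation, and I have no correction factor to borrow, so I will compare the two eyes regionally. An opsin found in just some look-alike cones must still be mapped from label, in several fish, with densities flagged as probably low.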